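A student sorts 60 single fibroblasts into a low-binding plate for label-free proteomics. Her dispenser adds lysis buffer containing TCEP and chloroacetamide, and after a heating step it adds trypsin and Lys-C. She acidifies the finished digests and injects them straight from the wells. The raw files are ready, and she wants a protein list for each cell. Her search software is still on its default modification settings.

**When do one-well digests lose cysteine peptides?**

They lose them when unreduced cysteines stay in disulfides or oxidize. Adding DTT to the mix, acidifying promptly and searching with unmodified cysteine can recover them, although results vary between laboratories and need checking against DTT-free wells.

**Does that apply here?**

No. TCEP reduced her disulfides and chloroacetamide capped the thiols, so the cysteines are already protected.

**How should she search?**

She should keep the usual fixed carbamidomethylation of cysteine, which matches her chemistry, and build her protein lists as normal.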